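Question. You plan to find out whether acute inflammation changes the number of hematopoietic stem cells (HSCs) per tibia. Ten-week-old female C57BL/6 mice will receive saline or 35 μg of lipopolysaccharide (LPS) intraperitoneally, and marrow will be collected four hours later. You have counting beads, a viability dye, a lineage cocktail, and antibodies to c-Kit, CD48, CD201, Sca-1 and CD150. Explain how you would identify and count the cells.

Model answer. The familiar objection is that inflammation induces Sca-1 on progenitors, but at this early hour, dose and strain, the limited evidence shows conventional HSC counts holding steady.

The subtler difficulty is that we must recognise cells by their signals just after disturbing them. Whenever a treatment extinguishes an identifying signal, the cells that respond most slip out of the tally and appear to have died. Microscopists meet this with high doses of the inhibitor FDI-6. For unknown reasons, many treated cells show no nucleus with a DNA dye, so software that counts nuclei exaggerates their loss.

We should therefore ask which of our markers LPS suppresses. The answer, which has to be known and cannot be deduced, is CD201. Its transcript and surface protein drop sharply within four hours. If the positive fraction halved, a gate requiring it would report half the HSCs lost with every one still in the bone.

CD201 should thus neither replace Sca-1 nor be added for purity. In both groups, select live single cells, then lineage-negative cells, then c-Kit⁺ Sca-1⁺ cells, and finally CD48⁻ CD150⁺ cells. Calculate HSCs per tibia as (HSC events ÷ bead events) × beads added ÷ fraction of marrow stained. Within that gate, set the CD201 boundary with a fluorescence-minus-one control, and report its intensity, the percentage positive and both subset counts as separate outcomes.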